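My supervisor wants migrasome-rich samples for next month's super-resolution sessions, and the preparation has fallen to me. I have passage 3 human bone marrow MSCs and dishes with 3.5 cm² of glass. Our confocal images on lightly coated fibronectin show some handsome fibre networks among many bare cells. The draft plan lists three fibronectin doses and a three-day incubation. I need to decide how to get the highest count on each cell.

The usual approach is to optimise fibronectin so that cells crawl and leave fibres, but it assumes that migrasomes require locomotion. An MSC sitting in one place also produces them as its margin recedes. Our dose series would only identify the best fibronectin dish, while missing a surface that suits those stationary cells. I am rewriting the plan around poly-L-lysine.

1. I will apply poly-L-lysine at 5 µg/cm². Each dish needs 5 × 3.5 = 17.5 µg, which in 0.5 mL is 35 µg/mL. One set of fibronectin dishes at 5 µg/cm² will replace the dose series.
2. Cells between passages 3 and 5 will go into low-glucose DMEM containing 10% fetal calf serum, at a density that keeps their fibres from overlapping.
3. Paraformaldehyde fixation moves forward to roughly 24 hours. By day three I would expect more migrasomes lying free and fewer attached to cells.
4. I will label with fluorescent wheat germ agglutinin and verify a sample with TSPAN4, because a membrane stain alone is not specific.
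5. I will frame every side of each cell, then count early triangular and mature rounded migrasomes on fibres, at branches and at ends. Detached ones get a separate tally.
6. Across three independent experiments, I will record the share of cells with fibres and the share with migrasomes from over 150 cells per replicate, plus individual counts from over 50. The median count decides the coating, provided that the order agrees between experiments.

That last step matters because the advantage has not been widely confirmed. Stronger anchoring is the probable explanation, but it is unclear whether more migrasomes form or more survive. I should also tell my supervisor that these samples may show mostly stationary cells. Any pictures of migration trails should come from the fibronectin dishes.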